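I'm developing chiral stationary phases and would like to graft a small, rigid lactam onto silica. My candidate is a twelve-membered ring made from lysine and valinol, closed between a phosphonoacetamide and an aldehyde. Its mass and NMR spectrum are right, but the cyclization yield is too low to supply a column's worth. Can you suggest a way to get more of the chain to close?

The standard remedy is a removable substituent on the middle amide, but yours neighbors the aldehyde, where added bulk can prevent ring formation altogether. Use the lysine ε-nitrogen instead.

React Nα-Cbz-lysine with 2,4-dimethoxybenzaldehyde, NaBH₃CN and acetic acid first, and phosphonoacetylate second. Then couple plain valinol, oxidize and close under dilute conditions. The dimethoxybenzyl group probably helps the ends meet while leaving the aldehyde accessible. That reasoning is tentative, so check a pilot batch against your current yield. Before grafting, strip dimethoxybenzyl and Cbz with 9:1 TFA/thioanisole for four hours at 50 °C.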